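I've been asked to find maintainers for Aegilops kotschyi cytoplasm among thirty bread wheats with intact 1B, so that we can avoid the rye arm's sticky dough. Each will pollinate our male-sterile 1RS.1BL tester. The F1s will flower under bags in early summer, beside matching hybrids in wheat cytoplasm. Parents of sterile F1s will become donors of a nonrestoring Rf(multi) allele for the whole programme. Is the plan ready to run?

Summer heat could cause sterility, but I'd see that in the wheat-cytoplasm hybrids too.

What bothers me more is that we'd observe a failure in one cross and expect it to travel with one gene. A whole genome contributes to a phenotype, so the failure may vanish when the gene is passed on. Our controls connect sterility to the cytoplasm, but not to the donor's 1BS. We could spend years spreading a good restorer through our intended maintainers, and get females that shed pollen.

An almost sterile F1 doesn't establish that Rf(multi) is missing or feeble. Backcross plants with that same single copy are likely to return to about 2 seeds per spikelet. The evidence is slim and the cause unknown, but it's enough that I won't choose donors from F1s.

The plan needs another stage. I'll pollinate spare heads of each sterile F1 with the 1RS.1BL maintainer, and use markers to keep the half or so that are 1B + 1RS.1BL. I'll score their bagged heads beside a single-dose restorer, the tester and wheat-cytoplasm plants. Any family that recovers is out. A wheat becomes a donor only if sterility survives further backcrosses and a second tester.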